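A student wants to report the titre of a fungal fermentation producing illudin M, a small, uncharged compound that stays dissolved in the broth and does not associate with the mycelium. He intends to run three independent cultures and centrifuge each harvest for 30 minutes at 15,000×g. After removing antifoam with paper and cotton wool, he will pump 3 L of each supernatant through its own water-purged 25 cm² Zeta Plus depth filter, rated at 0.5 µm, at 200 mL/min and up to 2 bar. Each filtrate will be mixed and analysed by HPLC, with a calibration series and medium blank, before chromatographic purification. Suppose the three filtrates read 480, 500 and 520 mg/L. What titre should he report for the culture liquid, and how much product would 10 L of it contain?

The HPLC measures filtrate, so I need to decide whether clarification changes the concentration. Illudin M is dissolved and does not associate with the mycelium, so centrifugation should leave its concentration alone, and a 0.5 µm filter cannot sieve it out.

Adsorption deserves a little arithmetic, because a medium blank and calibration series would not reveal it. Each 3 L batch carries about 1.5 g of product. Lowering the result by even 5% would require the filter to retain about 75 mg, and a 25 cm² pad weighs only a few grams at a rough estimate. That would be a loading of a few percent of its own weight, plausible for activated carbon but unlikely for an ordinary cellulose and filter-aid pad. Its positive charge offers little attraction to a neutral molecule. With 120 mL passing through each square centimetre, any small early loss is also averaged into a large, mixed filtrate. The paper and cotton wool are similarly poor sinks, and liquid they soak up reduces the volume without changing the concentration.

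I also consider dilution by water left from purging. If the pad and housing hold roughly 10 to 30 mL, that dilutes 3 L by no more than about 1%, which is smaller than the 4% variation between cultures. Neither effect gives me a reason to correct the readings.

He should report a titre of 500 ± 20 mg/L, as the mean and standard deviation of three independent cultures, measured in clarified culture liquid. Ten litres of that liquid would contain about 5.0 g of illudin M, with a corresponding standard deviation of 0.2 g. The amount he finally isolates will depend on recovery during purification.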